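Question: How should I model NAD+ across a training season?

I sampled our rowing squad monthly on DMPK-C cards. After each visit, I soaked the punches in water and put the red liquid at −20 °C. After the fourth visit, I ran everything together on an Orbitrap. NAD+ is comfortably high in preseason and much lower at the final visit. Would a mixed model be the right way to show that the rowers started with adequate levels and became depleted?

Best answer: Your oldest samples spent three months as red, watery extracts, while your newest were hardly stored. The colour means that protein came off the card, possibly including active enzymes. Although NAD+ declines on cards, it can climb to roughly one and a half to three times its starting value in frozen water eluates, probably by conversion of related metabolites. An Orbitrap measures that extra NAD+ just as any other instrument would.

Your preseason values therefore cannot rule out deficiency, and no model can separate training from storage when the two track each other exactly. Late additions of solvent, internal standard or new calibrators will not reverse the change, and it is too variable to divide out. Use leftover spots if you can validate their storage. Otherwise, sample again as follows.

1. Switch to guanidinium-coated cards, such as DMPK-B, which protect against the rise. Refrigerate them and extract soon, since they still lose about a fifth in a month.
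2. Elute in water containing labelled internal standard. Either inject at once or add two volumes of acetonitrile before freezing. This step matters most if you keep your present cards.
3. Test cards and extracts separately over your real waiting times, with several donors, including some with low NAD+. Work out 100 × stored concentration / initial concentration and require, say, 85–115%, so that gains fail too.
4. Compare the complete procedure with paired blood extracted immediately, particularly around the level you call depleted.

The evidence for the rise is narrow. Its mechanism and time course are unsettled, as is its size in deficient people or at −80 °C. To see what happens in your hands, split fresh eluates, measure one portion immediately, and measure the others after one, two and three months frozen with and without acetonitrile.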